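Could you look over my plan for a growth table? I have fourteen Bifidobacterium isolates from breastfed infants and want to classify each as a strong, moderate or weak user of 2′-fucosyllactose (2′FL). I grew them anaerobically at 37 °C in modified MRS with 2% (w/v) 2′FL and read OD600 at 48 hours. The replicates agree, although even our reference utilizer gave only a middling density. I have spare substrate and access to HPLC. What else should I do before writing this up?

The natural first move is to set OD cutoffs and attribute the middling reference to acidification. Hold off on both. Final biomass can rise and then drop as 2′FL increases, so that 2% gives little more than half of what a strain can reach. Your spare substrate is best spent on lower concentrations.

1. Prepare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL for the reference and several isolates. You need the range because too little sugar also lowers yield. Keep inoculum and medium strength identical, and add no-sugar and lactose controls.
2. Collect full curves in biological triplicate for about 72 hours. Intermediate concentrations can produce two growth phases, and your 48-hour endpoint might miss the second.
3. Plot blank-corrected final OD against concentration. Screen all fourteen near the peak and at one other concentration, as strains may differ. A sensible first guess is 0.6–0.8%, but let your plot decide.
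4. Give the whole series to any isolate you would still call weak or moderate. Calculate its shortfall as 1 − (OD at the screening concentration / peak OD), and confirm its peak in an independent run.
5. Tabulate each OD with its concentration, the peak, and any change of category. For an isolate tested at only one concentration, state that the value may underestimate its maximum yield.

If you see a drop, a simple acid ceiling will not explain it, since that predicts a flat yield. Measure starting and final pH, use the HPLC for residual sugar, run a matching lactose series, and try 2′FL from another supplier. Product assays cannot stand in for the series, because 1,2-propanediol can stay steady while biomass changes considerably.

The evidence for this decline is limited, and pH, osmotic effects and impurities all remain possible causes. Your isolates may behave differently, so do not rescale your existing readings.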